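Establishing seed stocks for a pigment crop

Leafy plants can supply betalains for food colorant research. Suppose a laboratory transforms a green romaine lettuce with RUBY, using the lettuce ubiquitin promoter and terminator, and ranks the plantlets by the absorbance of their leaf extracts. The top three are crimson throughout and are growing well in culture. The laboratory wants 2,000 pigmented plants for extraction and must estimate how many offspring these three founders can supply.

Multiplying three founders by the customary thousand seeds could overstate the supply twentyfold or more. Deep red lettuce carrying this cassette may give just 0–50 selfed seeds per plant, even with strong growth and yellow pollen. The defect appears to be on the male side. The metabolic cost of pigment is a possible but unproven explanation.

First, decide how much pigment is essential. The weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator usually preserves seed set, at the price of paler leaves. The 35S promoter is a poor substitute because it is often silenced in lettuce.

If extraction demands the strong cassette, raise at least double the founders required and save patchy plants, which are usually fertile and can have solid red descendants. Above all, provide working pollen. Sow successive batches of untransformed romaine, and wipe their pollen over the founders' stigmas as soon as flowering begins. Mark these heads, gather them after roughly two weeks, and allow the others to self. Count filled seed before committing growing space. Crossing still yields only tens of progeny per line, so 2,000 plants will take further generations.

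Next, establish inheritance in each line. With k unlinked insertions, a fraction 1 − (1/2)^k of crossed seedlings should be pigmented, against 1 − (1/4)^k of selfed ones. Some 40–50 crossed seedlings separate one locus from two. Treat pink as carrying the gene, tally patchy seedlings apart as likely silencing, and genotype green seedlings when they exceed expectation.

Do not promise a true-breeding stock until progeny tests confirm it. For a harmless single insertion, n red selfed offspring lack a homozygote with probability (2/3)^n, but this cassette may have to be kept hemizygous.

These expectations rest on limited experience in other lettuce types, and in some backgrounds deep red plants die after transplanting. Check both survival and seed set in the romaine before scaling up.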